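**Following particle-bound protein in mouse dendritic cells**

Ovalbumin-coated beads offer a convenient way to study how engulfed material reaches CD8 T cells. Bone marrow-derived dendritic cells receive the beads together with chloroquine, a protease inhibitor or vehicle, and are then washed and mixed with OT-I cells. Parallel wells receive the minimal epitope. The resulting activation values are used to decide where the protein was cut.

Begin by staining surface H-2Kb after each treatment, under the assay's exact conditions. Divide background-subtracted fluorescence with drug by that with vehicle. A decrease means that impaired processing cannot be distinguished from MHC-I loss, which excess minimal epitope may conceal. Limited human evidence suggests chloroquine causes such loss, so mouse cells need their own check.

Assign routes only from drugs that preserve H-2Kb and viability. Do so separately with and without 100 ng/ml LPS added with the beads, because TLR4 signalling can make presentation of the same antigen depend on the proteasome.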